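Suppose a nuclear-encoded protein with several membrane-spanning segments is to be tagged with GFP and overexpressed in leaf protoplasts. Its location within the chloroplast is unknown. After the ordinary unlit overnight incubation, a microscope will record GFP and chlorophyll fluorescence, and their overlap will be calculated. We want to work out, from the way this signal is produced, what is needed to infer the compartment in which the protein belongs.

Split one transfection between a dark well and a well given 12 hours of growth chamber light during the donor plants' day, each in 1 ml W5 at the same temperature. The reasoning runs as follows.

1. A thylakoid protein is made in the cytosol, imported, and then delivered to its membrane. GFP can fluoresce before delivery.
2. Let S be the amount in the stroma and T the amount at thylakoids. After spectral unmixing, overlap with chlorophyll rises with T/(S + T).
3. That fraction is low both for a stromal resident and for an undelivered thylakoid protein, so one image cannot separate them.
4. For overexpressed Arabidopsis SCY1-GFP, overlap is essentially absent in darkness and nearly complete in light, whatever the mechanism. Other proteins may differ, so both conditions must be observed.
5. Envelope residence also gives low overlap, so TIC20-mCherry is needed alongside stromal SSU-GFP.

Therefore, keep the usual protocol if both wells show the same membrane. If both look stromal, fractionate and immunoblot for cleaved GFP. If overlap rises only in light, and SSU-GFP does not follow, conclude that the protein associates with thylakoids.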